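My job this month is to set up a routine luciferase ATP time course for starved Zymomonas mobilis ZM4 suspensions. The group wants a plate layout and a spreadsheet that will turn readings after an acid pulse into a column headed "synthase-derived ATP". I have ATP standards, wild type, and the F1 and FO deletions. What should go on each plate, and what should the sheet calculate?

That column is the part I need to think about. The easy formula is wild type minus the F1 deletion, since that mutant's ATP doesn't rise after acid. But it also gives only a weak fold rise after glucose, and glycolysis doesn't need the synthase. I would be building into every run the doubtful assumption that its other ATP routes are normal.

Could I use the FO deletion? Its fold rise on glucose resembles wild type's, but it still raises ATP after acid, less than wild type and for an unknown reason. Subtracting it could give a wrong share too.

So my routine will be as follows.

First, I'll grow all three strains with oxygen, which the deletions require, and starve them in parallel for three hours at 30 °C in 100 mM potassium phosphate, pH 6.9, plus 2 mM magnesium sulfate.

Second, I'll measure biomass, split each suspension, and take baseline samples. One portion gets acid and the other gets 5 mM glucose. That puts six time courses on the plate with the standards.

Third, the sheet will convert light to absolute ATP per biomass and display the starting level, the level after the pulse, and the gain. Normalizing to time zero would hide any difference in baselines.

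Fourth, it will mark any mutant whose glucose gain and resulting level both fall below wild type's as an impaired blank.

Fifth, it will plot the acid curves with no mutant subtracted.

Is this sure to give me a usable blank? No. I can rely on it to show how each starved strain's ATP responds to glucose, and so to flag a poor blank. It can't repair that blank or certify one that looks normal.

I'll therefore replace the requested column with a line stating whether the acid rise disappears without F1 and is thus consistent with synthase activity. The glucose wells go into the permanent template.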